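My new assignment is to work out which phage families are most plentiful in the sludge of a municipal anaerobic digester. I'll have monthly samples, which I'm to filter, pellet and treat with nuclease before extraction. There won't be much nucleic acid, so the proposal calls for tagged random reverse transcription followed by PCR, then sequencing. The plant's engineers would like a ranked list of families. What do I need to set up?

A ranking depends on reads tracking what was in the tube. This protocol is SISPA, and I'm tempted to call it safe because it avoids MDA and phi29's preference for small ssDNA circles. But enriched stool can come out near nine-tenths Microviridae either way, and adding second-strand synthesis to SISPA barely changes the mix of genome types. The direct comparison involves very few donors, and not every lab gets the same answer. Whether sludge behaves that way is an open question, so I need my own measurement.

Above all, I must save extract before amplifying. From a pilot assembly I'll pick a Microviridae phage and a dsDNA phage, then design three short qPCR amplicons for each, since patchy SISPA coverage could mislead a single assay. For a few samples I'll calculate Microviridae copies over dsDNA phage copies in the extract, its SISPA product and an MDA product.

If the ratio stays put, I'll examine my enrichment before crediting any dominance to the digester. If it climbs with either method, the engineers get a ranking based on unamplified material.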